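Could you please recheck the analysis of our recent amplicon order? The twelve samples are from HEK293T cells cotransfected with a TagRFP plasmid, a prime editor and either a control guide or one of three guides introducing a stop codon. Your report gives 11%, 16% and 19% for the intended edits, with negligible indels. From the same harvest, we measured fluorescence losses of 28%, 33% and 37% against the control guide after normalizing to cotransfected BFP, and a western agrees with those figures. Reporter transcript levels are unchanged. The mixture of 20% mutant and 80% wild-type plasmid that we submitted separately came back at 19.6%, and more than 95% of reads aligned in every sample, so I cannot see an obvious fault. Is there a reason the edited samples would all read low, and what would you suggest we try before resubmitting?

The likeliest explanation is that the sequencing is sound and the protein loss overstates editing. Your 19.6% control, the alignment rate and the low indels argue against an analysis fault, although I have not rerun the reads for this reply.

A nickase targeted to a plasmid reporter can lower its protein without installing an edit or reducing its transcript, by an unknown mechanism. A nontargeting guide misses this background because it never brings the editor to the gene, and BFP only corrects for delivery. A background near 20% would fit all three guides. For example, 16% editing would give 1 − 0.84 × 0.80, or 33% loss. It needs measuring, though, and may not explain the whole gap.

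Unexpressed plasmid on the cell surface, in endosomes or in the cytoplasm could also dilute the edited reads, which your mixture would not reveal. If you have RNA left, sequence cDNA from the same harvest, with thorough DNase treatment and a control without reverse transcriptase. Edited fractions near 28%, 33% and 37% would point to dilution, while 11% to 19% would support protein loss without editing.

For a fresh transfection, I would make these changes:

- Run each pegRNA with Cas9 H840A nickase lacking reverse transcriptase, including any nicking guide you used. Collect DNA and protein together at about 48 hours.
- Add a second control guide to check the baseline.
- If the cDNA points to dilution, reduce the reporter plasmid five- to tenfold, keeping total DNA constant with filler. Washing the cells, treating them with nuclease while intact and isolating nuclei should also reduce it, though not eliminate it.

Call the normalized signals N (nontargeting), K (nickase) and P (prime editor). Background is 1 − K/N, and the loss associated with editing is roughly 1 − P/K. This is only an approximation, assuming that the effects multiply, both enzymes cause equal background and edited copies give no signal. Quote the sequenced value if they disagree.

Resubmitting the same DNA would probably return the same numbers. I would report 11%, 16% and 19% as editing and list protein reduction separately. Both assays already rank the guides identically, so you can proceed with the best one. If you need a genomic efficiency, sequence an integrated reporter or an endogenous locus.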